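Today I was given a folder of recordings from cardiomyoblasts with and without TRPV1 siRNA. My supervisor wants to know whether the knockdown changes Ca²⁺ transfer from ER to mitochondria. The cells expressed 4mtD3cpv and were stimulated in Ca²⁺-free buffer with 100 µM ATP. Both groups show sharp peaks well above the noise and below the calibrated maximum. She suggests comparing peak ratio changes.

Seeing TRPV1 beside this sensor makes me pause. When the channel itself is opened in the ER, which can take about 10 µM resiniferatoxin, Ca²⁺ seeps out against SERCA reuptake. The matrix may gain too little for 4mtD3cpv to register. For that experiment I would want mito-R-GECO1 and the first few minutes of exposure, since the level drops below rest by 30 minutes.

But the stimulus in these files is ATP. It drives rapid release through IP₃ receptors, producing the larger transient that 4mtD3cpv handles well. The peaks are clearly resolved and unsaturated, so I have no reason to give up the ratio or repeat the imaging.

I will do as she suggests. After subtracting background in both channels, I will calculate acceptor over donor for each cell and subtract the baseline ratio from the peak. Then I will average within each culture preparation and compare siRNA with control across preparations. My summary will describe the result as the matrix response to ATP-evoked release.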